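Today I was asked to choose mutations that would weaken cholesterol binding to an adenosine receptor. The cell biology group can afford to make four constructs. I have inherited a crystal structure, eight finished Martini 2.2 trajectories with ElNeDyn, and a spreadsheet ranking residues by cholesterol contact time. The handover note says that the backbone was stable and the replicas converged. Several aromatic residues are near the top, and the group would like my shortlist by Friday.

I could send the top four rows, but what produced those contacts? The elastic network only holds backbone beads. An aromatic that belongs against the core might have swung into the lipid, collecting contacts of its own or blocking a real site. Neither backbone stability nor convergence would reveal that, and I could end up recommending a mutation that merely damages packing. So orientations come before the shortlist.

First I will list the bulky residues in and next to every candidate groove, including low-ranking grooves and those occupied in related receptors. After mapping the crystal structure to beads, I will record x₀, the distance from each residue's outermost bead to a core backbone bead. Then I will trace that distance, x, through all eight runs and look for lasting moves into lipid.

For each flagged residue, I need other experimental structures and an atomistic simulation. If they consistently keep it inward, I will treat the flip as artificial. If it moves atomistically too, it stays free.

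Next I will split the frames by orientation, using p = f·p_native + (1 − f)·p_flipped, with p as occupancy and f as the native fraction. If an artificial flip shifts occupancy, or I have too few native frames to know, Friday has to slip.

The rerun would start from the correct orientation, with V = ½k(x − x₀)² on just those residues from equilibration to the end of production. My first k will be RT/σ², with σ the atomistic standard deviation of x. I will tune it on orientation alone.

Finally I will verify x, check that remote sites hardly move, and show the group both restrained and unrestrained occupancies. The mutations will come from lipid-facing residues in well-occupied, intact grooves.

The evidence for this problem comes from one position in one transporter family, so my receptor may be fine. The traces will tell me.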